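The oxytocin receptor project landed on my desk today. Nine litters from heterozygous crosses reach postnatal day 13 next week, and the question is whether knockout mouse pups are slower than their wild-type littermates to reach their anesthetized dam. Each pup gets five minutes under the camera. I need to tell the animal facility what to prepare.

Most people would order a washed cage and fresh bedding for every pup, and that was my first thought too. But on a wholly clean floor, most pups this age may freeze even with the dam right there. Both genotypes could time out together, or a more fearful knockout could look less attached.

So I will ask the facility to save soiled bedding from each home cage, taken from the same spot at the same interval after changing. Each pup gets 30 cc from its own cage mixed into 100 cc of clean corncob, spread evenly so that no clump lures it away. After every trial I will empty, clean and dry the cage, then lay more of the same mixture.

These amounts are only a starting point, so I will first check that most spare wild-type pups from several litters reach the dam. If they sit still, I will adjust the bedding before adding time. In the real run I will score immobility separately, censor non-arrivals at 300 seconds and account for litter.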